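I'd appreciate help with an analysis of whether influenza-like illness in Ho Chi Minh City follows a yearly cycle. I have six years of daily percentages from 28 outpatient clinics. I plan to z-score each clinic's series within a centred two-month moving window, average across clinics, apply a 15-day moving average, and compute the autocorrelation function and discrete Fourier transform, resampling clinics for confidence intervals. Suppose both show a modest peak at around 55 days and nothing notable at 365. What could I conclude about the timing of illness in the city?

You could conclude almost nothing about timing, because this processing would remove a yearly cycle and could create the 55-day peak by itself.

Subtracting a centred two-month mean removes anything that changes slowly. An annual wave is tracked almost perfectly by that mean, so only roughly 5% of its amplitude, or about 0.2% of its power, survives. Dividing by the local standard deviation further flattens differences between high and low seasons. Even a strongly seasonal city could show nothing at 365 days.

The 15-day average then suppresses fast fluctuations. Together, the two steps favour periods of roughly one to two and a half months, so ordinary noise would emerge with a broad, modest peak near the one you describe. The autocorrelation function and Fourier spectrum would agree because they express the same information. Resampling clinics would not expose the problem, since every clinic passes through the same filter.

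Rerun the analysis with each clinic standardised over its whole record, or remove only slow drift using a window of two years or more. Then fit annual and semiannual harmonics and overlay the six years by calendar date. To judge any shorter peak, pass simulated autocorrelated noise, with and without an annual wave, through your exact pipeline. Take 55 days seriously only if it exceeds those simulations and stays put when you change the window length.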